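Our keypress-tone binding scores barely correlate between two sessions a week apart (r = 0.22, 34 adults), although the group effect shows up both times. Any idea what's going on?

Most likely, trial noise is swamping the differences between people. Binding is a difference score, so it carries error from both conditions. With a trial SD of 80 ms and 30 trials per condition, each person's score has a standard error of about 21 ms. That averages out across a group but can scramble individual rankings. Your correlation is also imprecise, with a 95% interval of roughly -0.13 to 0.52.

The quickest check is split-half reliability within each session. Score action and tone binding separately, average over many random splits, and apply the Spearman-Brown correction.

If that is low, noise is the problem. Aim for 60 to 80 trials per condition after practice, and exclude errors more than three robust SDs from each person's condition median, unless they fall near the other event. Those may be intermittent binding or reports of the wrong event, which can also give a steady group shift with unstable scores. To check, compare a wrong-event mixture with no-binding and causal-inference models of each person's trials. If time is tight, concentrate on tone binding, usually the larger effect.

If split-half reliability is around 0.7 or higher, scores are changing between blocks or visits, through strategy or alertness. Keep each person's block order, instructions and time of day fixed, and alternate shorter baseline and operant blocks so drift affects both.

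For your existing data, a hierarchical model of individual trials can estimate the retest correlation allowing for noise. If reliability stays poor, use the task for group and condition comparisons, and average several sessions before correlating it with traits.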